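Can an organ seem to empty without releasing anything? In shore crabs, one molting hormone is stored in small regions that are easily torn away during dissection, especially near the molt. Losing them mimics massive secretion. Any procedure that loses a special part of a sample, more in one condition than another, can manufacture an effect.

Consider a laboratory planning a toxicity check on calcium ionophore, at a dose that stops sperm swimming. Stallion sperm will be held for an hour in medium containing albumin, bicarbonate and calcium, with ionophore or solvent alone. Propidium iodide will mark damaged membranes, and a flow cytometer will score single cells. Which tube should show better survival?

Scoring only single cells is a kind of dissection, and its losses may also vary by condition. Swimming sperm clump in this medium and vanish from the count, like the crab's hormone-rich tissue. Immobilized sperm come apart, returning live cells to view. The control thus resembles the torn organ, and the ionophore may falsely appear protective.

Expect live staining to understate the control's membrane integrity by some 20–30 percentage points, and to overstate total acrosome reaction if that is measured too. Gentler handling won't help: the clumps must be dispersed, after viability has been recorded. Apply a fixable viability dye for 30 minutes, fix in 2% paraformaldehyde, then separate the cells with 1% Triton X-100 followed by Accumax. Check that the control's percent intact approaches or exceeds its total motility.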